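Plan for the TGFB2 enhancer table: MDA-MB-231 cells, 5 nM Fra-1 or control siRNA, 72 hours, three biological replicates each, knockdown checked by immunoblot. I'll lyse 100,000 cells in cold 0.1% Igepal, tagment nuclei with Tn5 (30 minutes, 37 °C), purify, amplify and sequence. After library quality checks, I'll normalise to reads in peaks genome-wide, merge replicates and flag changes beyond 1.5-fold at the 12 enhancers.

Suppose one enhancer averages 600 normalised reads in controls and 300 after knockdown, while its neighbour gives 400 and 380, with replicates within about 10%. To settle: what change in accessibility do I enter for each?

The change at each enhancer is the knockdown signal divided by the control signal. For the first, 300/600 gives 0.50, a log2 change of −1.0. For its neighbour, 380/400 gives 0.95, a log2 change of about −0.07.

Could Tn5 bias have created the first difference or hidden a second? The enzyme prefers certain sequences, and amplification favours some fragment lengths and GC contents, so equally open regions can yield different counts. That would matter if I were using 600 versus 400 to rank the two enhancers. However, I am comparing each enhancer with itself, in the same cell line and with the same protocol. The siRNA does not change its sequence, so these preferences apply to both conditions and largely cancel in the ratio.

To distort the result, tagmentation would have to differ systematically between the siRNA groups. Cell input and reaction conditions are matched, the libraries are checked for quality, and normalising to reads in peaks absorbs most differences in depth and overall efficiency. A general technical difference would also tend to move both regions, whereas one halves and the other barely changes. With hundreds of reads at each, there is ample signal to see a 1.5-fold shift.

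The twofold fall is well outside the roughly 10% replicate spread and passes my cutoff, which for a decrease means a ratio below 0.67. The neighbour's 5% difference lies within that spread and is far from the cutoff.

I will enter the first enhancer as **0.50 times control (50% lower accessibility, log2 change −1.0), flagged as decreased**, and its neighbour as **0.95 times control (log2 change −0.07), essentially unchanged and not flagged**.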